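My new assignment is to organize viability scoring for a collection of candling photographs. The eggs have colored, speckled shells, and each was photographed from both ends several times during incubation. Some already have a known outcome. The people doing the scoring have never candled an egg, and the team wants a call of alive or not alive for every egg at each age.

The choice of cue matters most. Pigment and speckles can obscure vessels and blood rings, so a rule that demands vessels pushes beginners toward calling embryos dead. I need a coarser feature, and the best-supported one is the boundary of the air cell, viewed from the blunt end. Sharp and smooth will count as alive, blurred as not alive, and a bad image as unreadable.

Next comes age. Young living eggs can lack a crisp boundary, so I will use eggs that hatched to learn when it becomes dependable. Infertile eggs lack one too, but their earlier pictures should show no growing, distinctly edged shadow.

Borderline cases go to the pointed-end view, where an evenly dark shadow with a definite edge favors life. Size won't settle anything, since decomposed yolk also casts a big shadow.

The evidence is narrow, and beginners often disagree. I will give them references matched for age, then test them blind on other known eggs, counting living and dead cases separately. Disposal will require an experienced person's second candling.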